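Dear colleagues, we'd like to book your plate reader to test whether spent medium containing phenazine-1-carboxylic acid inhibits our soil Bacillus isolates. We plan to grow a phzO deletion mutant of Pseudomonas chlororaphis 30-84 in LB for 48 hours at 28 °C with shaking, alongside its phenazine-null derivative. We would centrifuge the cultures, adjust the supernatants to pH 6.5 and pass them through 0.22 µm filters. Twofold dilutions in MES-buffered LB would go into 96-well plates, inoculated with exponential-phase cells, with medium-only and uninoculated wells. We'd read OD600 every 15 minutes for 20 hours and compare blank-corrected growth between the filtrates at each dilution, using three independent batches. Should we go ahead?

Your comparison depends on phenazine-1-carboxylic acid (PCA) reaching the wells in an active form. Strain 30-84 normally converts some of it to hydroxylated phenazines through PhzO, so the deletion should leave PCA as the main product. A shaken 48-hour culture should also be dense enough to trigger production by quorum sensing.

PCA could be lost with the pellet or on the filter if it precipitated, but that is mainly a risk in acid. Its pKa is roughly 4 to 4.5, and spent LB is usually alkaline, so it should be mostly the soluble anion during centrifugation and remain so at pH 6.5. That also limits sticking to membranes and plates. The trade-off is that the neutral acid enters cells more readily, so potency will be lower than under more acidic conditions. Adjusting both filtrates and diluting in MES should keep pH differences from posing as inhibition.

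Colour is unlikely to distort the readings. PCA absorbs mainly in the near ultraviolet and very little at 600 nm, and your uninoculated wells cover the background. Bacillus may reduce some PCA as oxygen falls, but that is part of the interaction you are testing. Pellicles could make late readings noisy, although the full curves should still reveal differences in lag and early growth.

Spent medium is also depleted of nutrients and may contain proteases or other antimicrobials. Comparing against the phenazine-null filtrate at each dilution accounts for most of that. Losing phenazines can alter other secreted products, so some of a difference could be indirect, but your question concerns PCA-containing spent medium, which this tests directly.

Please go ahead as planned. I am reasonably confident that poorer growth in the producer's filtrate would indicate inhibition dependent on phenazine production, while no difference would apply only to the concentrations reached here at pH 6.5.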